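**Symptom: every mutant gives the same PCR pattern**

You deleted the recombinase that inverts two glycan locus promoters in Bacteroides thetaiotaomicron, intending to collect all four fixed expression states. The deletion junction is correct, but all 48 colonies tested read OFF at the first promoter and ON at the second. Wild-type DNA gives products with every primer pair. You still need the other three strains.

Picking more colonies is the usual response, but deletants inherit the culture's prevailing orientations, so rare states can take hundreds of picks. Instead, give one deletant the recombinase on a replicating plasmid, which can remove that bias. Grow under selection until PCR shows both orientations well represented at each promoter. Passage without antibiotic, then type sensitive colonies, starting with about 30. Confirm that plasmid and gene are absent and that orientations stay fixed. Support comes from just one recombinase, so use allelic exchange for any state that never appears.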